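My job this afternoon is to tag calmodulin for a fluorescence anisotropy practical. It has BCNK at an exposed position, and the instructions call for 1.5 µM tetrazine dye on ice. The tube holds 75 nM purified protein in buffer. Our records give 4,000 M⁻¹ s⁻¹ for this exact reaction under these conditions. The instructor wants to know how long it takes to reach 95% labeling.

Can I trust the rate constant? I would hesitate with intact cells, where labeling loses speed within two minutes and a gentle stain may mark just a fifth of sites. Accounts of that are inconsistent, so I would check against brightness-calibrated eGFP there.

My calmodulin is purified, however, and the dye is in twentyfold excess, so ordinary kinetics apply. I need t = −ln(0.05)/(k[dye]), which is about 3/0.006, or 500 seconds. I will allow ten minutes, remove the unreacted dye, and hand over the sample as usual.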